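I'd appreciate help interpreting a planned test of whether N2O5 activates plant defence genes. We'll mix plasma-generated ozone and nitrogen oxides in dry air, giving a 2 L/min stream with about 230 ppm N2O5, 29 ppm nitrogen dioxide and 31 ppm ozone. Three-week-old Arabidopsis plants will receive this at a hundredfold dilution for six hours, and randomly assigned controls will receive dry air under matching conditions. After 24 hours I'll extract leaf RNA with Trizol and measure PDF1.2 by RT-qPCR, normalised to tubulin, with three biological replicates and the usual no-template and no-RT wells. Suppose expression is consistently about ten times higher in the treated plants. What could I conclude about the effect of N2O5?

After dilution, the plants receive nominally 2.3 ppm N2O5, 0.29 ppm nitrogen dioxide and 0.31 ppm ozone. Drying, airflow and handling are shared with the controls, but all three reactive gases are unique to the treatment.

Ozone matters most. About 300 ppb for six hours is a typical acute ozone treatment for Arabidopsis. It generates reactive oxygen species in the leaf and activates ethylene and jasmonate signalling, which drives PDF1.2. It could plausibly produce the whole tenfold rise, even without visible injury. Nitrogen dioxide is much less potent at this concentration and is probably a minor contributor.

N2O5 also hydrolyses to nitric acid on moist leaves, soil and chamber walls. This can lower the delivered dose, and any effect it does have might arise through acid or nitrate deposition.

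The supportable conclusion is that the plasma-generated mixture raises PDF1.2 expression about tenfold. The rise cannot be assigned to N2O5, because the accompanying ozone is a sufficient alternative explanation. Attribution requires controls with ozone alone and nitrogen dioxide alone, matched to measured chamber concentrations, and ideally both together, mixed just before delivery because they react to form some N2O5. Induction clearly above those controls would support a contribution from N2O5 or its hydrolysis products.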